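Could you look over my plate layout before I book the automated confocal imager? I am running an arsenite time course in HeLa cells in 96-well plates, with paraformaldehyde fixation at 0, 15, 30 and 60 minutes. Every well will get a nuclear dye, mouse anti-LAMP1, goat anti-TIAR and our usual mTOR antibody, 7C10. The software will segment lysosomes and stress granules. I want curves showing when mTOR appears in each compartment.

Split every time point into two sets of wells, each with its own mTOR antibody. With your present layout, the granule curve could stay flat even as mTOR arrives, because 7C10 reveals the lysosomal pool and can miss the granule pool. Imaging more cells will not fix that.

1. Give one set 7C10 and its identically treated partner Santa Cruz sc-1549-R, or another antibody shown to detect granule mTOR. The two named antibodies are rabbit and need separate wells. Keep both markers throughout.
2. Build the lysosome curve from the 7C10 wells and the granule curve from their partners. In each case, divide mean intensity in the marker mask by that in surrounding cytoplasm. Score granules only where they exist.
3. Plot the curves separately, and do not convert them into percentages of total mTOR.
4. Add Raptor wells if you intend to discuss mTORC1, since Raptor can leave lysosomes while mTOR remains.
5. Run a pilot plate with mTOR knockdown for both antibodies. Their selectivity rests on qualitative observations, and cross-reaction in granules has not been fully ruled out.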